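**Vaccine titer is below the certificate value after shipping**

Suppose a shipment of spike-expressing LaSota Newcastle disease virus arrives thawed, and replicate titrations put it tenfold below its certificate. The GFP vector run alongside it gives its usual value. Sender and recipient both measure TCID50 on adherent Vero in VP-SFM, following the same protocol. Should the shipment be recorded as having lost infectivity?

Yes. A normal GFP control gives false reassurance when the spike vector is titrated on HEK293 in DMEM, where it reads lower than on Vero in VP-SFM even though the reporter reads similarly on both. Here, both the certificate and the new value come from the vaccine itself on Vero in VP-SFM, so a difference in cells or medium cannot explain the drop. Tenfold is also far beyond the assay's usual variation of about 35%. Record the loss of infectivity at the measured value and request a replacement shipment.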